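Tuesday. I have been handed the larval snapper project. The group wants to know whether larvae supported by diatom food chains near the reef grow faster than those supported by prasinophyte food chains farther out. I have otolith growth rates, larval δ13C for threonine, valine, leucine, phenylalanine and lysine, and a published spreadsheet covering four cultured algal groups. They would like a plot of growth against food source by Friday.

That plot is only as good as my source labels, and I notice the larvae have no isoleucine column. I could trim the cultures to match, but isoleucine is what holds diatoms apart from prasinophytes. Had lysine been the gap, I would still expect four usable groups. As things stand, I could shuffle larvae between my two categories, dilute a real growth difference and wrongly report that food makes none.

Only one library underlies this worry, with no error rate for the overlap, so I need my own check. I will take the six culture measurements, subtract each sample's mean, drop one redundant column and fit a linear discriminant model. Then I will start again from the raw values of my five. Leave-one-out confusion tables will show how often those two algae swap labels.

Meanwhile, I will ask whether isoleucine can be recovered from the chromatograms or leftover hydrolysate. If it cannot and the overlap holds, pooling would defeat the question. I will instead compare individual centred amino acids between reef and offshore larvae, and explain that growth by algal source must wait.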